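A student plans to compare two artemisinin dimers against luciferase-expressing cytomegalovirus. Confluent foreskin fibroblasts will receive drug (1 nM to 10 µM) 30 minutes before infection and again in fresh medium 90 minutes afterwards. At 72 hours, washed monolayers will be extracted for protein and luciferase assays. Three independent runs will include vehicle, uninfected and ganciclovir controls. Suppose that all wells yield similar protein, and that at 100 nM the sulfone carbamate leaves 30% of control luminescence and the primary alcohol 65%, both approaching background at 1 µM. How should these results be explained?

Luminescence in this assay reflects expression of a virus-encoded reporter, so it falls when infection or progression through the viral cycle is inhibited. At 100 nM, the sulfone carbamate gives 70% inhibition and the primary alcohol 35%. Two other ways of losing light deserve consideration.

The first is damage to the host cells. Artemisinin dimers can be antiproliferative, but confluent fibroblasts are barely dividing, and similar protein in washed monolayers rules out substantial cell loss. Protein is an imperfect measure of health, yet toxicity would have to abolish nearly all reporter synthesis at 1 µM while leaving cell mass intact after three days. That is unlikely to be the main explanation, although a formal selectivity index would need a viability curve.

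The second is direct inhibition of luciferase. Washing and extraction remove or dilute most of the drug, so carryover from a 100 nM treatment would have to be exceptionally potent to suppress the enzyme by 70%. Nothing here suggests that.

The convergence at 1 µM is expected when both curves reach the assay floor, and it does not imply equal potency. The informative comparison is at 100 nM, where the responses lie on opposite sides of half inhibition. A simple curve with unit slope gives rough EC50 values of 40 nM and 190 nM. The near-complete inhibition at 1 µM suggests somewhat steeper curves, which would bring those values closer together.

The results are best explained by both dimers inhibiting cytomegalovirus in a dose-dependent manner, with the sulfone carbamate the more potent, by roughly two- to fourfold. Its EC50 lies below 100 nM, while the alcohol's lies between 100 nM and 1 µM, and fits to the full series will refine the ratio. The substituent could improve uptake, persistence or target interaction, but these data do not distinguish among them.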